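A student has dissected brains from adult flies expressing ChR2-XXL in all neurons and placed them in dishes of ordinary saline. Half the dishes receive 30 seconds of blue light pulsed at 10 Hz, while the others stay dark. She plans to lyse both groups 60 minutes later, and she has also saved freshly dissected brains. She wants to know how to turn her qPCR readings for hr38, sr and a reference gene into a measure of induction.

Start with what is in the tube. The amount of an mRNA at lysis is its starting amount, plus what was made, minus what decayed. A fold change therefore reflects both the strength of the response and the time allowed for it to develop.

That time depends on the stimulus. Dissected fly brains in high KCl respond slowly, so an hour yields weak markers and mostly stress genes, and harvest should wait until about 90 minutes. Dissection alone does not produce this lag. These brains are driven by light through a channelrhodopsin, for which 60 minutes is appropriate. She should keep her schedule and use the ordinary calculation.

1. Each PCR cycle ideally doubles the product. A sample starting with N copies reaches the threshold amount T when N × 2^Ct = T, so N = T × 2^(−Ct). A dilution series will show whether her primers come close to doubling.

2. Samples contain different amounts of tissue. Dividing the target by a stable reference transcript removes that difference. On the cycle scale, division becomes subtraction, so ΔCt = Ct(target) − Ct(reference).

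3. Lit and dark brains have undergone the same dissection and incubation. Subtracting one from the other removes those shared effects, so ΔΔCt = mean ΔCt(lit) − mean ΔCt(dark).

4. Converting back to amounts gives fold induction = 2^(−ΔΔCt). Each cycle by which the normalized signal comes earlier represents a doubling.

5. Uncertainty comes from variation among independent dishes. She should calculate a confidence interval for ΔΔCt and convert both ends with the same formula.

6. Repeating the calculation for dark versus freshly dissected brains shows what incubation did by itself.

She should read hr38 as the main marker and sr as support. A shift clearly larger than the replicate scatter is evidence of induction, and she can report it as the response at one hour.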